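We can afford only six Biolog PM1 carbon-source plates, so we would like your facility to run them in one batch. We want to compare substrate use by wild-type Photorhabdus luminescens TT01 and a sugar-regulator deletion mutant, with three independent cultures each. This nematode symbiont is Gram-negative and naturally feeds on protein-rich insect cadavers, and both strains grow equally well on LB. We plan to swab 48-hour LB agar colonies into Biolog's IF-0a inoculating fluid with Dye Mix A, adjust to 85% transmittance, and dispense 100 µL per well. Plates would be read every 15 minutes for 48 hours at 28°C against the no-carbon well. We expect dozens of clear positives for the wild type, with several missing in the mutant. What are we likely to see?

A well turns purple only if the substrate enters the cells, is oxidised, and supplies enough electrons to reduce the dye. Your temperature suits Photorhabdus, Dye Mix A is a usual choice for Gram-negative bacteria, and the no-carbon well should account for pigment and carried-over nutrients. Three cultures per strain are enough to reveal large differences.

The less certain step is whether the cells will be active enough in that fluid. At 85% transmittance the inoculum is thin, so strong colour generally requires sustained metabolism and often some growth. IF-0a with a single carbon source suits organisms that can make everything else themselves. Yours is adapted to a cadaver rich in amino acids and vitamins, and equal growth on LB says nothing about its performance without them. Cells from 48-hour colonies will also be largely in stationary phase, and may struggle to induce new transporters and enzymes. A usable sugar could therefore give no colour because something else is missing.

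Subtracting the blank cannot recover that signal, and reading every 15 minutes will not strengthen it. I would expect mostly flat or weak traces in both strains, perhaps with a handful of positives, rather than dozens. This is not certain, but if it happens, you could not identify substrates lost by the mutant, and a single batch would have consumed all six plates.

Before trying to feed the cells, we should ask whether the fluid itself agrees with them. Every well shares IF-0a, and growth on LB tells us nothing about tolerance of it. A missing nutrient and an inhibitory base would both give pale plates, but supplements would address only the first, so the base has to be varied too.

Reasoning cannot say which applies here. When tested experimentally on Photorhabdus, IF-0a is reported to inhibit growth and respiration, and TT01 appears unable to use inorganic nitrogen. The evidence is thin and the cause of inhibition is unknown, but it is enough to change the starting recipe.

We would use 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, with 1× Dye Mix A and 0.05% Casamino Acids. First, in an ordinary microplate, we would compare this modified M9 with IF-0a, keeping supplement, dye and cell density identical, with and without 20 mM mannose. Weaker colour in IF-0a would implicate the fluid. Once M9 gives strong mannose-dependent colour in the wild type and pale blanks for both strains, we will run all six plates in it.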